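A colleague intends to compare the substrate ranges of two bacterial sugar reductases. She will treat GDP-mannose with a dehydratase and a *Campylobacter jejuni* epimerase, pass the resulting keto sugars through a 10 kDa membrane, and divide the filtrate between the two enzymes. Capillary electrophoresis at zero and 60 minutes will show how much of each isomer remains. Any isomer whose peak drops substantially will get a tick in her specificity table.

The ticks should be awarded for products. With one *C. jejuni* epimerase and filtration protocol, consuming one epimer can lower the others despite the membrane, so her table could show three substrates where there is one. Residual epimerase probably explains this, but that has not been demonstrated. Spontaneous change and activity in the reductase preparation remain possible. I recommend these revisions, which are workable without being proven superior to alternatives.

First, she should follow products over time, starting within five minutes, when a good substrate may already be gone. Several peaks falling into one product, or product accumulating after its apparent substrate runs out, should raise suspicion.

Second, she needs a portion without reductase. Comparing products and cofactor turnover against it helps reveal products that comigrate with starting sugars, while free GDP tracks decay.

Third, each reductase should meet the starting isomer in a tube never given epimerase. She can use 0.1 mM GDP-mannose, 0.27 µM dehydratase, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix at 37 °C for 15 to 90 minutes. Products exclusive to the full mixture implicate the other epimers without distinguishing them, so she should determine configurations where she can.

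Fourth, a more selective epimerase, if available, can supply a smaller set of candidates. That incubation must be short, as additional epimers can appear within a few hours.

To check carryover, she can add fresh starting isomer to her filtrate and to an epimerase-free mock, both without reductase, and follow replicates for the whole assay time. A clear rise in epimers only in the real filtrate means trying another removal method and retesting. Similar rises suggest spontaneous change, which filtration cannot cure. No rise leaves slight carryover and the reductase preparation unexamined.

Whatever that check shows, she should tick only isomers linked to a product and otherwise write that the mixture yields product.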